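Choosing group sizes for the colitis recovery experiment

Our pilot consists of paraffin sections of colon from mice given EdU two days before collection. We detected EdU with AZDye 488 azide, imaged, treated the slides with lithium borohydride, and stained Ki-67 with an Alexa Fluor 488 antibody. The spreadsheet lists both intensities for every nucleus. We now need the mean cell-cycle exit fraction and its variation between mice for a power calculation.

Most people would start by counting EdU-positive, Ki-67-negative nuclei. That underestimates exit, because clicked AZDye 488 survives repeated borohydride treatment and reappears as Ki-67.

1. Set these counts aside, since both their mean and variance are unreliable.
2. Stain adjacent sections with Ki-67 in far-red, because EdU occupies green once clicked. Alternatively, image green Ki-67, bleach, confirm darkness, and click last, since earlier borohydride leaves the reaction working.
3. Include a section without Ki-67 antibody to measure false positives, since evidence for the persistence is only qualitative.
4. Calculate group sizes from the new counts.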